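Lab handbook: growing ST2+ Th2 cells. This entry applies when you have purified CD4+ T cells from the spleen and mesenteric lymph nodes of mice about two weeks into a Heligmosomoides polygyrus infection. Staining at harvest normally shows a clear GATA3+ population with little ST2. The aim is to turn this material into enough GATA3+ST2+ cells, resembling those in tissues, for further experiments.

1. Keep anti-CD3/CD28 out of the culture. Infection has already primed these cells, and they now need a tissue signal. The usual activating antibodies reduce both the frequency and number of ST2+ cells, even alongside IL-33.
2. Use total CD4+ cells, because many ST2-negative Th2 cells will become positive.
3. Seed uncoated 12-well plates with 1.2 mL at 0.5 million cells/mL. Use RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Retain its normal arginine, which development requires.
4. Add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 on day 0. These suffice, so omit IL-4 and anti-IFN-γ.
5. For higher yield, add IL-25 and TSLP together at 25 ng/mL each. Neither helps singly, and the resulting cells are less well characterized.
6. Allow five days, since ST2+ cells accumulate gradually. Expect ST2 on about half of IL-4-expressing cells.
7. Count GATA3+ST2+FOXP3− cells against IL-2-only and anti-CD3/CD28 controls, because growth alone does not establish identity. Call the product tissue-resident-like, as actual residence is unproven.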